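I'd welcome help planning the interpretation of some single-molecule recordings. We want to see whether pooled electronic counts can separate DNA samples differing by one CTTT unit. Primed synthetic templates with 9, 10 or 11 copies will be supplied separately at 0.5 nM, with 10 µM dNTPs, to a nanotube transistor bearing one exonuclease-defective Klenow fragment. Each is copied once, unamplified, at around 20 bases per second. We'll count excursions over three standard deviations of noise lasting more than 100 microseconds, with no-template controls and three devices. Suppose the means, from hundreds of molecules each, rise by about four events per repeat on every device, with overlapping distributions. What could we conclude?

Each CTTT unit requires four incorporations, so four extra events per repeat is what faithful counting predicts. Could Klenow slip on the repeat? Occasionally, but each template is copied once, so stutter cannot accumulate as in PCR. Even if a few percent of molecules slipped by one unit, the mean would move roughly 0.1 event, and similarly in all three samples. Overlap is no obstacle either: with an illustrative standard deviation of five events, 300 molecules give a standard error near 0.3.

You could conclude that pooled counts reproducibly distinguish these samples at single-repeat resolution, with about one event per added base, although an individual trace cannot reliably assign length.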